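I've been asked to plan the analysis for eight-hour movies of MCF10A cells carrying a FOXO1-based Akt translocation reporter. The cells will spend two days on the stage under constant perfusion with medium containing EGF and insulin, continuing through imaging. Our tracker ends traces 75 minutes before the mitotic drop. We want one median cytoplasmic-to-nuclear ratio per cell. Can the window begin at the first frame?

Rounding at division would distort the ratio, but the tracker already removes those frames. I pause instead over using the start of a record from an indirect sensor, because a sudden stimulus can briefly drive a sensor through pathways other than the intended one. When starved MCF10A cells receive EGF plus insulin, this reporter rises even under Akt inhibition, probably through other kinases, and becomes specific only after about an hour. That design calls for a later, inhibitor-validated window.

But that hour is counted from growth factor addition, and these movies contain no addition. The cells won't be starved, and will have had the same medium for two days. Their first recorded hour is therefore no different from their fifth. I'll start at the first frame and take each median over the whole retained trace.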